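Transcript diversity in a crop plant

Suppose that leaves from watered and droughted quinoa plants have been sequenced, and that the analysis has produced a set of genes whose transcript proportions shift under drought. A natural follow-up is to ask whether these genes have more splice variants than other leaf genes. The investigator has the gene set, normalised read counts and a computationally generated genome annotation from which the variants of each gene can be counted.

The largest count in an annotation may reflect a software setting. If a pipeline saves at most K transcripts per gene, a gene with exactly K looks the same as one with three times as many. Simple averages then understate variant-rich sets most, which tends to mask differences. Atlantic salmon in Ensembl release 112 shows an apparent limit of ten. Its origin has not been confirmed, and every species and release must be examined separately.

Start with the whole annotation, because filtering can obscure the pattern. Count unique transcript identifiers for each gene and list how many genes take each value. Then study the upper end. A gradual decline to a few stragglers calls for no exclusion. A cliff at a low or round K, especially with a crowded final category, suggests a cap. Look those genes up in long-read data or an independent annotation if either exists.

Where a cap seems likely, interpret K as "at least K". Finish the histogram at that value, label it so, and give the proportion p of each set that reaches it. The set's mean is too small by p × e, with e the average number of variants omitted per ceiling gene. If a fifth of genes each lacked five, the shortfall would be one variant per gene. The annotation cannot supply e.

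Next, calculate means without the ceiling genes in any set, background included, but leave them in the drought expression analysis. The resulting means are lower still and apply only below K. Whether they are less biased has not been established.

Draw the background from genes eligible for the usage test, since a single-transcript gene cannot shift its proportions.

Finally, apply a Wilcoxon test with labels permuted among genes of similar expression. Do this both without ceiling genes and with them tied in the highest category. Conflicting answers should be reported as dependence on uncertain counts. Throughout, the comparison concerns catalogued variants, which may differ from what the plant produces.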